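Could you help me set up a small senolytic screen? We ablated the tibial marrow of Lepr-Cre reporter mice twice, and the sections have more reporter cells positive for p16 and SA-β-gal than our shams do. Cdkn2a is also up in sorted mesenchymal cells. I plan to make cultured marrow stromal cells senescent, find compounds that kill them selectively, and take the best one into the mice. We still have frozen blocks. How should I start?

Start with those blocks, because you may be about to screen against the wrong cell. Repeated ablation drives stroma to become fat, the fat keeps your reporter, and both markers tend to lie mainly in those adipocytes. Your Cdkn2a result cannot identify the stained cells, since most mature adipocytes never survive the sort.

Stain each marker alongside perilipin and LepR, and follow positive nuclei through z-stacks to their owners. Call each reporter cell an adipocyte, a perilipin-negative LepR-positive stromal cell, or something else. For every mouse, record total and positive cells per marrow area in each class. Work out each class's share of all positives and the fraction of that class that is positive, then compare totals and fractions with same-sex shams.

If the stromal fraction rises, your screen has a plausible target. If only adipocytes account for the increase, these images do not justify a stromal screen. The evidence for this pattern comes from one injury model, and markers alone would not show that killing those adipocytes helps repair.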